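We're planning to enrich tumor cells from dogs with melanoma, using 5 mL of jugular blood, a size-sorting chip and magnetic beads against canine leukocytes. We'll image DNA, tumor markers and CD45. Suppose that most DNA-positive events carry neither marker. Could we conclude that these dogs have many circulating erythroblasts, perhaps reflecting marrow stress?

That conclusion would name a cell type from what an object fails to bind. Failure to bind has two explanations: the surface carries different antigens, or the surface is gone. Antibody depletion concentrates both sorts of object, provided that they're large enough to be collected.

Your double negatives could thus be erythroblasts or bare nuclei, and counting both as erythroblasts might suggest marrow stress where there is none. In human blood enriched this way, bare nuclei can be the dominant background class, making up around two thirds of the double negatives. That estimate is thinly supported, and for dogs it is only grounds for suspicion.

To settle it, add fluorescent concanavalin A, which binds nuclear envelope glycans. Titrate it on intact canine cells and isolated nuclei, since cell surfaces can bind it too. Include erythroid and megakaryocyte markers validated for dogs, as counterparts to human glycophorin A and CD41, and process healthy dog blood identically. In human samples, these classes plus leukocytes can cover over 90% of background. Claim erythroblasts only where the erythroid stain is positive, and report lectin-positive, lineage-negative events without cytoplasm in brightfield as bare nuclei.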